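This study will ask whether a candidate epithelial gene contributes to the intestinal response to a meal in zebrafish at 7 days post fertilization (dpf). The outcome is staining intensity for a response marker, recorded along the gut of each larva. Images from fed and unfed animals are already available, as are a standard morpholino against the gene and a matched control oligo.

We will compare siblings immersed in 20 µM target or control morpholino from 6 dpf, for 24 hours before feeding and throughout the challenge. Egg injection is unsuitable because its effect wanes earlier. No gavage or carrier will be used, since pinocytic mid-intestinal enterocytes acquire enough active oligo despite endosomal retention. The primary contrast will be marker intensity within that segment, as whole-gut averages include cells without uptake. Given the limited precedent, we will quantify knockdown locally. We expect it to be partial, so a null result will not exclude a role.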